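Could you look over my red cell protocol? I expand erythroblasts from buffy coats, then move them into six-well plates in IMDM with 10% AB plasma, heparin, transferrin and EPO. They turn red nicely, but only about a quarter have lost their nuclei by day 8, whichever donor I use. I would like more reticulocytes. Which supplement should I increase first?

Change the base first. IMDM itself can hold back maturation despite the plasma, and human plasma-like medium (HPLM) may roughly double day 8 enucleation while giving you more cells. It needs only 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum. Feed on days 3 and 6.

This has had little independent testing, so run three or more donors in both bases with identical supplements, density and feeding. Keep whichever gives more reticulocytes per starting erythroblast on day 8: viable cells times enucleated fraction, divided by cells plated.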